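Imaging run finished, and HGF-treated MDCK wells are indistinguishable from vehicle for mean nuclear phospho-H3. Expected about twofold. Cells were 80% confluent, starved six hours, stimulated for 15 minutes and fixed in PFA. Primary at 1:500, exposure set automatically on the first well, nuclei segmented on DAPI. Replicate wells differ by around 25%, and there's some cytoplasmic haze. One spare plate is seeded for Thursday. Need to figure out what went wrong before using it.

My best bet is that bright mitotic nuclei set the exposure and dominate the means, burying the interphase response. I'll first exclude them in the existing images and compare background-subtracted medians. If interphase nuclei barely exceed background, I'll reimage with a longer fixed exposure, letting mitoses saturate.

The haze suggests nonspecific staining too. On Thursday I'll block for an hour in 5% BSA and compare 1:500, 1:1,000 and 1:2,000 against secondary alone.

Stimulation could also be weak, since crowded MDCK cells hide their basolateral Met. I'll aim for 50% confluence, starve overnight, and try fresh HGF at 50 ng/mL for 15, 30 and 60 minutes, with anisomycin (50 ng/mL, 30 minutes) as a staining control. Parallel phospho-ERK wells will check HGF activity and give me a fallback readout.

Finally, the response could be on K9-dimethylated tails, which many phospho-S10 antibodies miss. Evidence is mixed and may not apply to MDCK, so I'll check a few matched wells with a peptide-validated H3K9me2S10ph antibody.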